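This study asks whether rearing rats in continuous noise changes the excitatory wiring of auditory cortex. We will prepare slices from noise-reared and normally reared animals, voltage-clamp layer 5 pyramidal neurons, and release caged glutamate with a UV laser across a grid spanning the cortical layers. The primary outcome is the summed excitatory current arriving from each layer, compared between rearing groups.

Uncaging also fires parvalbumin (PV) interneurons, which spike first and appear to keep excitatory neighbors from firing. The loss varies by layer, so altered inhibition could masquerade as altered wiring. Because GABA-A blockers cause epileptiform activity, we will instead express halorhodopsin in PV-Cre rats. Each neuron will be mapped with and without 593 nm light, delivered from 7 ms before to 60 ms after each flash. Group comparisons will use the silenced maps, treated as lower bounds. Evidence for this bias is limited, so we will report our own silenced-to-control ratios by layer and group.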